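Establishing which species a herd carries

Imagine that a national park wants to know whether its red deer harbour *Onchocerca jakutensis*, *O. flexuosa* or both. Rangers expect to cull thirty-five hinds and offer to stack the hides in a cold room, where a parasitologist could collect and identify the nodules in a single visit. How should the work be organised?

The examination belongs at the skinning rail. Removing a hide removes the *O. jakutensis* nodules, but those of *O. flexuosa* stay on the carcass, principally in the back-muscle fascia. Stacked hides therefore cannot show that the latter is rare or absent. The pattern is known by eye, rather than from comparative counts, in wild red deer of eastern Switzerland, and should be assumed elsewhere. The parasitologist should attend the cull and identify nodules from every hind's inner hide and from its back and thigh fascia before naming the park's species.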